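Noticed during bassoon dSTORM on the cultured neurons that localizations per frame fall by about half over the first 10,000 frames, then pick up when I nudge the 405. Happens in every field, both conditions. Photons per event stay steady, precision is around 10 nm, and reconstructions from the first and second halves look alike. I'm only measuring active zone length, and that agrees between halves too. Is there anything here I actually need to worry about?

No, this is normal dSTORM behavior. The pool of blinking fluorophores shrinks as some bleach and others accumulate in long-lived dark states, and 405 nm light brings the dark ones back. Steady photon counts, 10 nm precision and matching lengths between halves are good evidence that the decline isn't affecting your measurement.

You can keep the data and carry on. For future acquisitions, a few habits will keep the comparison consistent:

- Start with the 405 off or very low, then raise it gradually to hold a roughly steady rate while keeping blinks separated within each active zone. Automatic feedback is convenient, but manual nudging is fine.
- Use the same activation rule, frame count and analysis settings for both conditions.
- Keep applying drift correction, and merge localizations from the same blink across consecutive frames consistently, particularly if you define active zone edges by density.

The activation history would matter more if you later used localization counts to estimate how much bassoon is present, since those counts depend on repeated blinking. For length, you only need enough sampling to define the ends, and the agreement between halves suggests you already have it. Save that comparison, as it makes a useful supplementary control.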